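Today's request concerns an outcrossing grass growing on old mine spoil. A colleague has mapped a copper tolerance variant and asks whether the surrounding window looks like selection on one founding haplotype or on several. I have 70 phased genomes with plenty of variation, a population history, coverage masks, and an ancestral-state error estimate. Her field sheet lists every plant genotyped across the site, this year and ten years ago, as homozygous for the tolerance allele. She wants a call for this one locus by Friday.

My first question is whether the allele has finished spreading. If noncarriers remained, their varied haplotypes alongside the swept one could make the target resemble a sweep's shoulder. A classifier taught only fixation might then call it linked, and I would add partial-sweep classes with their linked counterparts. Reports of that error vary, so it is worth checking by simulation whenever an allele still segregates.

Her sheet shows no noncarriers for a decade. Completed sweeps are the right training material, and I can proceed normally.

I will simulate neutral, hard, soft, and the two linked classes, about 2,000 times each, under her population history. Each region gets 11 subwindows, with the target central or, for linked examples, in a random flank. After adding her masks and ancestral-state errors, I will calculate diversity, frequency-spectrum, linkage, and haplotype summaries. These get normalized across subwindows and arranged by family for a convolutional network.

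Provided held-out simulations show that it separates hard from soft, I will send her its call with the estimated error rates.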